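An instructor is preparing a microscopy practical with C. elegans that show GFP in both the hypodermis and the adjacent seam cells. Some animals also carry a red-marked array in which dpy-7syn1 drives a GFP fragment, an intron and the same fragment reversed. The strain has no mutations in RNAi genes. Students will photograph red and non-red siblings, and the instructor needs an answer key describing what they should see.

**1. What would a hurried answer key get wrong?**

It would predict two dark tissues because worm RNAi is systemic. Expect this hairpin to dim the hypodermis and leave the seam bright, even with transport intact.

**2. Would native dpy-7 serve equally well?**

It is riskier. Unlike dpy-7syn1, it is weakly active in dividing seam cells and could silence them directly.

**3. What should the instructor verify before class?**

She should image both tissues in carriers, using exposures set on non-red siblings. Support for sparing is only qualitative, and findings on spread differ among laboratories.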